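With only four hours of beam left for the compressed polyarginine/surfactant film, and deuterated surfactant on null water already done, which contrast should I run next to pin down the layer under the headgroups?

Run hydrogenous surfactant on D2O. Your null water data already fix the amount of surfactant in that film, but say little about hydrated material below it. On D2O, both the peptide and any surfactant it carries beneath the monolayer stand out against the subphase, giving you the best chance of a fringe that fixes the thickness.

I'd spend the four hours on that one film:

- Allow about 45 minutes for cleaning, filling, alignment and a short clean D2O run to fix the scale and subphase scattering length density.
- Use the next 45 minutes or so to prepare and compress the film exactly as before, matching the amount, barrier speed, compression ratio and waiting time. Beyond collapse, match the area as well as the pressure, because pressure barely changes while material moves underneath.
- Count for up to two hours over the full Q range, to about 0.25 Å⁻¹ or wherever background takes over. Save 10 to 15 minute slices so that you can spot relaxation before merging.
- Keep the last half hour to repeat the lowest angle, or as a reserve for a failed film.

Keep the lid closed, since exchange with room moisture lowers the D2O contrast. When you fit both curves together, allow for exchange of polyarginine's many labile hydrogens, which raises its scattering length density substantially in D2O. Using the H2O value would underestimate the amount of peptide.

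Deuterated surfactant on D2O mainly measures the peptide, since the surfactant is nearly matched to the water. It is the fallback if you have no clean hydrogenous stock, and the one to add if your first curve reaches background within an hour and the film is quick to remake. However, the coverage of structures beneath a compressed film can depend on isotopic composition, and this contrast may show none even when the other two agree. That isn't established for polyarginine, so simulate it first with only the monolayer and its bound peptide, then with increasing coverage. When fitting, share the monolayer and layer thicknesses, but try separate amounts of underlying surfactant and its attached peptide for each contrast, allowing zero. Keep them tied unless that clearly improves the fit.

I'd skip hydrogenous surfactant on null water, which gives too little signal for the time you have.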